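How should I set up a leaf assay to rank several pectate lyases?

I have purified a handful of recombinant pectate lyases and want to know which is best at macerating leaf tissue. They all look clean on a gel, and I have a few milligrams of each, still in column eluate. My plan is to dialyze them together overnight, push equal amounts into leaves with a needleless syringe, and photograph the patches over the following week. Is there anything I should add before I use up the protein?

Hold off on dialyzing them together. Pectate lyases, even from one organism, can have optima anywhere from about pH 4 to 9. An enzyme that softens a leaf within hours at its optimum may barely mark it in a week elsewhere, so one buffer partly ranks how well that buffer suits each candidate.

1. Measure each pH profile first. Span roughly pH 3.8 to 10 with 50 mM acetate, MES, Tris and glycine, overlapping the ranges to reveal buffer effects. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Read absorbance at 235 nm against matching blanks. Divide the slope per minute by 4.6 and by the path length in centimeters to get µmol of product per mL per minute.
2. Dialyze each enzyme at its own optimum. Avoid phosphate, which precipitates calcium. Spin, then recheck concentration and activity. Move an unstable protein to the nearest pH it tolerates.
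3. Bring all of them to one concentration between 0.3 and 0.5 mg/mL, with equal calcium. Dilute if responses saturate.
4. Infiltrate each beside its own final dialysate, because acid or alkali alone can injure leaves. If that happens, weaken the buffer or moderate its pH. Include inactivated enzyme, ideally a catalytically dead variant, to check that damage needs catalysis.
5. Score against the matched control at about five hours, then daily for up to seven days. Keep softening separate from dry necrosis.
6. Reassay weak performers before dropping them, and give the pH with every rank.

One buffer is fine if the profiles prove similar. If your application has a fixed pH, also compare them there on the real material. Direct evidence for the leaf effect is limited and mostly visual, so check its size by running each enzyme in both its optimal buffer and a shared one.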